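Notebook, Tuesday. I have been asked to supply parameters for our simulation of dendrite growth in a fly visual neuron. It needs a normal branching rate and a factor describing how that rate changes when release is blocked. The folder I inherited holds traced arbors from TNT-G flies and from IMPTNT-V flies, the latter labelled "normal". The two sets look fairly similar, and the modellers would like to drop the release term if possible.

I can't call those cells normal yet. IMPTNT-V may keep some activity and nudge branching itself, so both sets could have moved together. I would then fit the wrong normal rate and discard a real effect. Evidence for this is slim, so I'll measure it here.

I'll rear matched reporter-only flies (R) alongside inactive (I) and active (T) lines, then estimate T − R, I − R and T − I from mean branch counts, with confidence intervals. R will set normal growth. The release term goes only if the T − R interval excludes any meaningful change.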